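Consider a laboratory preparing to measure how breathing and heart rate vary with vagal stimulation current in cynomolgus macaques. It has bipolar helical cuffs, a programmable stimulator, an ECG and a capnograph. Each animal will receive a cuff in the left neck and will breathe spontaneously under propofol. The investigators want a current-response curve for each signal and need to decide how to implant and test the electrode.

Such curves arise from whatever nerves the cuff excites, and it can excite any that it encloses. In the left neck of rhesus macaques, the sympathetic trunk usually accompanies the vagus and sometimes merges with it. Simply wrapping what looks like one nerve can therefore capture two. Sympathetic activity speeds the heart and vagal output slows it, so either can conceal the other. Enclosing presumed sympathetic tissue appears able to raise heart rate, though the evidence is thin.

Whether the rhesus anatomy and responses extend to cynomolgus macaques is not established. Let the dissection show what each animal has, and measure its own threshold.

1. Free about 3 cm of vagus and follow the trunk through the entire exposure. Suspect merging wherever you lose it. This deserves the most care, because neither slowed breathing nor a steady pulse can later prove that the trunk was excluded.
2. Separate a distinct trunk by standard microsurgery, leaving the epineurium intact. Delicately open the shared sheath only if the nerves are merged, since doing so risks injuring fiber bundles.
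3. Seat the cuff with the trunk outside every coil. An inner diameter of 2 mm works in rhesus weighing 8–12.5 kg, so check the fit in these animals.
4. Deliver 30-second biphasic trains at 30 Hz and 100 µs per phase, with at least 30 seconds of rest. Step up within 0.2–2 mA until breathing slows.
5. Judge engagement by breathing. In rhesus under propofol, currents above about 1 mA roughly halve respiratory rate, starting after about 15 seconds, while heart rate barely changes.

If heart rate rises, look for enclosed sympathetic tissue, reseat the cuff and retest before closing. Collect the full curves once you have seen the trunk lying clear and the breathing respond.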